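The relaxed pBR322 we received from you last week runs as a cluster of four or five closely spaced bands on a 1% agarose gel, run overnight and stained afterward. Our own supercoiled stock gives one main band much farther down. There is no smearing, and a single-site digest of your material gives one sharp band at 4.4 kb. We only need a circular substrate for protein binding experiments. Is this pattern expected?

Yes, this is the expected pattern for relaxed, covalently closed pBR322, and you can use it as supplied.

The bands are topoisomers. When a topoisomerase relaxes a plasmid, thermal motion leaves individual molecules slightly overwound or underwound as they are resealed. The result is a handful of otherwise identical circles that differ in linking number by steps of one, which an overnight gel without intercalator resolves well. Your supercoiled stock runs farther because it is more compact, and its topoisomers crowd into one band. The sharp 4.4 kb band after digestion confirms a single plasmid of the right size.

A few points will help with the binding experiments:

1. To quantify recovered DNA, sum the whole cluster. Alternatively, include 0.5 µg/mL ethidium bromide in the gel and running buffer, which collapses the closed circles into one fast band.
2. Expect a little nicked plasmid at or near the top of the cluster. It is still circular and suits most binding assays, and it remains a separate slow band on an ethidium gel.
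3. Keep some of your digest as a linear control if you want to test whether binding depends on circularity.
4. Store aliquots at −20 °C and keep a working tube at 4 °C, since repeated freezing and thawing can introduce nicks.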